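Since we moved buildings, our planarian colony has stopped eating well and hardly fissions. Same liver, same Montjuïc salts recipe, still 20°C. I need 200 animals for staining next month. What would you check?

I'd check the water first. The same salts can make a different medium in a new building, because chloramine, copper or an exhausted purifier cartridge can all upset planarians. Make fresh Montjuïc using water from a lab with a healthy colony, or bought distilled water, and check that the pH is about 7 to 7.5. Compare 15 to 20 worms in that with a matched group in your current medium, using new containers for both. Better feeding within a week or two implicates the water, though fission will lag.

Next, consider their surroundings. Light and vibration discourage fission, so keep them dark and away from compressors, and log the temperature beside the boxes for a few days. Rule out detergent residue from new dishwashing arrangements, and try fresh liver if yours could have thawed during the move.

If you see lesions, head regression or cloudy water, isolate those boxes, clean daily and consider a short course of gentamicin at 50 µg/mL.

For your 200, don't wait for fission. Once they're eating, cut 80 to 100 large, healthy worms into three pieces each. Allow two weeks for regeneration and, ideally, a feed followed by a week's starvation before fixing. Ask another lab for backup animals now, since sick worms regenerate poorly and you have little slack.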